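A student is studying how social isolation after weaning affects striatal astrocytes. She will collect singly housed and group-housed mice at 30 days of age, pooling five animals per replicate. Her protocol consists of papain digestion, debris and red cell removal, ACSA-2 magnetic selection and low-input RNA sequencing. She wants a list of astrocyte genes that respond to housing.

**1. What might her selected fraction actually contain?**

It may be just three-fifths astrocytes and about one-third O4-positive oligodendroglia. These cells remain after cleanup and probably follow the astrocytes because some share the bead target, ATP1B2. If their proportion varies with housing, their transcripts will look regulated.

**2. Which change would help most, and how is it done?**

She should deplete O4-positive cells before any ACSA-2 beads enter the tube. Following 10 minutes of Fc blocking, she incubates with anti-O4 beads, dosed as the supplier directs, for 15 minutes at 2–8°C. She washes the cells and passes them through a magnetized MS column, collecting the effluent and three 500 µL washes. This pool then undergoes ACSA-2 labelling and two rounds of selection on unused columns.

**3. How can she tell whether it worked?**

About 85% astrocytes and 5–10% O4-positive cells is a reasonable but tentative target. She should pilot a divided sample with and without depletion, stain for both markers and viability, and then monitor both housing groups. Abundant astrocyte transcripts only identify the majority population. Myelin or microglial hits remain suspect until in situ hybridization locates them in astrocytes.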